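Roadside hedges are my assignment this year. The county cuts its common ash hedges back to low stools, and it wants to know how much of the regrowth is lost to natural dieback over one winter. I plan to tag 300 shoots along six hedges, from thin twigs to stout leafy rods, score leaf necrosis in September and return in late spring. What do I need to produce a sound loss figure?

I should record a leaf count for every shoot and estimate losses both with and without those above 20 leaves. My reason comes from naturally infected common ash saplings, where such shoots, typically collar sprouts under badly damaged crowns, have less necrotic foliage and far lower mortality by the next growing season. That finding leans on a small sample with no matched controls.

For saplings, I would judge health from the crown and report the leafy shoots outside the main analysis. My hedges are effectively coppice, where the pattern is untested, so I won't assume that the rods are protected. Still, one pooled figure could hide two quite different death rates.

I'll tag both sizes on the same stools wherever possible and compare them within each hedge over the same winter. A gap that survives that comparison calls for separate rates, and only its clear disappearance justifies pooling. With just six hedges and one winter, I should be ready for an inconclusive answer. I'll add leaf count and stool number to the field sheet and lay out the county's report to show both fits.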